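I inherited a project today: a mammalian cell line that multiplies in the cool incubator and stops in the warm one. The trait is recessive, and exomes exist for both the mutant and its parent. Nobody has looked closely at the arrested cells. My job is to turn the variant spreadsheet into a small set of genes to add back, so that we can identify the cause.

Most people would start with destabilizing missense changes in essential genes, and that was my instinct too. But that assumes heat breaks a protein. What if heat makes a normally optional protein necessary? A null would then behave exactly like my line. I would lose that answer twice over, by deleting truncations and by marking down missense alleles with essentiality scores obtained at 37 °C.

So I will retain every homozygous or hemizygous missense, in-frame indel, nonsense, frameshift and canonical splice variant missing from the parent, wherever it falls in the gene.

I still need a shorter list, and the cells can supply one. I will stain DNA, tubulin and actin after a day in each incubator, find the stage that fails, and favor genes acting in or near it. A vague arrest would make me trust annotation less. Both explanations get places, since heat-labile proteins are well established and I cannot say how common the nulls are.

Wild-type cDNA must rescue where mutant cDNA fails. Then I will knock out the gene in the parent, recovering clones in the cool. If they fail only when warmed and re-expression cures them, the requirement itself depends on temperature.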